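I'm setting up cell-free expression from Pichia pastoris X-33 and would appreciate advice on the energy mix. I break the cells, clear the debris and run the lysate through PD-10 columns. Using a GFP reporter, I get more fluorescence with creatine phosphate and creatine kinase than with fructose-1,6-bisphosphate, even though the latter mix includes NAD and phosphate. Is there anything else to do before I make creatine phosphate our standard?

Yes, repeat the comparison with lysate that has never touched a PD-10. Fructose-1,6-bisphosphate (FBP) works through native glycolysis, and the column probably takes away metabolites it needs, while the creatine system is self-sufficient. Leaving Pichia lysate unfiltered can flip the order and put FBP about twofold ahead. Your NAD and phosphate do not rule this out, as adding them back apparently fails to restore the advantage.

First, take up washed cells at 1 mL per gram in 30 mM HEPES, pH 7.4, containing 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Start with two cold 15-second bursts using 0.5 mm zirconia beads. Clear at 1,500 g for five minutes, followed by 8,000 g for ten.

Second, send just one aliquot through the column. Set up all four pairings of lysate and energy source, with 35% lysate and 20 mM substrate. Read GFP in every case, against template-free controls.

Third, reconsider your additives in the unfiltered material. Run triplicates of the eight on/off combinations of NAD (0.33 mM), cyclic AMP (0.15 mM) and phosphate (20 mM). Drop whatever brings no gain. NAD may actually cost you protein.

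Fourth, tune FBP together with magnesium, buffer and nucleotides, since it interacts with each. Add potassium as a factor and use a central composite design with quadratic and two-way interaction terms. A reasonable starting mix is 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other NTPs and 0.1 mM amino acids. Optimise the creatine system independently.

Finally, assess predicted R² and lack of fit, and verify the recipes on separately made lysates. This matters because the twofold estimate rests on little evidence and the lost components are unknown. Standardise on unfiltered lysate with FBP if it ties or wins. For work that requires desalting, stay with creatine phosphate.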